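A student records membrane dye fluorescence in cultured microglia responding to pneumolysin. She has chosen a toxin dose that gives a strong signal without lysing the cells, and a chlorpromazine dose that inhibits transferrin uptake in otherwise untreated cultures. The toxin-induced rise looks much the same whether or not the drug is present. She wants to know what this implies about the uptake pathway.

Start with a simple model in which the toxin-induced signal is E + D. Here E is ordinary stimulated endocytosis, and D is signal associated with injury. Suppose the drug blocks a fraction b of E but, together with toxin, adds an injury signal X. The signal becomes (1 − b)E + D + X, so the observed change is X − bE.

An unchanged signal therefore fits either no block or a real block offset by damage. Her separate controls cannot distinguish these, because X appears only when both agents are present. Leakage or repair could supply X, although the mechanism is unproven and evidence for the interaction is narrow.

To learn about b, she must make X negligible while keeping E measurable. She should therefore run vehicle, drug, toxin and both across several lower toxin doses, measuring propidium iodide-positive cells over total cells during uptake. Usable doses stimulate uptake with under about 5% permeabilization and no drug-added damage.

At those doses, she divides F(t)/F(0) with toxin by F(t)/F(0) in the matching toxin-free control, using drug alone for the combination, and compares curve areas. If inhibition disappears only as damage rises, that failure cannot establish pathway independence.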